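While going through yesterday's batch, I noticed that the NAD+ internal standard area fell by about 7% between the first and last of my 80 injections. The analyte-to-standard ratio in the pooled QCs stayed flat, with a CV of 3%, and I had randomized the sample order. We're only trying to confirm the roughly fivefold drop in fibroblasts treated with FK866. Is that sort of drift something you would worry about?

No, I wouldn't worry. A 7% decline over 80 injections is ordinary, usually from a gradual change in source sensitivity, and the flat QC ratio with a 3% CV shows that your internal standard is correcting for it. Randomizing also keeps the drift from lining up with treatment. Even uncorrected, it couldn't create or hide a fivefold drop.

Go ahead and analyze the batch using the analyte-to-standard ratios, with no rerun or extra drift correction. Normalize to cell number or protein, since FK866 can slow growth, and report the QC CV with your result.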